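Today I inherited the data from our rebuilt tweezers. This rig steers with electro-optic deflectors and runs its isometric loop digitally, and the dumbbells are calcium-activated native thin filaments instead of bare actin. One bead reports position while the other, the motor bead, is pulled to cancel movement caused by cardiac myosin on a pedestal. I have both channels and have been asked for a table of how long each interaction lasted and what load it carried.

The natural first attempt is to mark every dip in bead covariance, insist on complete recovery before ending it, and throw away the tiny events. But this is still a dumbbell under feedback, so covariance might shoot all the way up for a few milliseconds with myosin attached. I would get two rows for one interaction. Both would be too short, and the first would have too little force because its "baseline" would be read under load. Deleting small rows cannot undo that. I need to reconnect the pieces first.

I'll start by choosing the shortest window W that resolves two covariance populations, probably 8–15 ms. For each half minute of data I'll fit two Gaussians, collect trips from the unbound mean to the bound mean and back, and place boundaries at the threshold giving the least overlap.

Then comes the decisive pass. I'll take the motor bead's resting force and noise from long empty stretches nearby and ask two things of every gap. Is it shorter than 2W? Does force stay away from that resting level throughout? Only two yeses justify a join. Timing alone would also fuse real quick reattachments.

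After that I can delete anything under 2W, recording this dead time for whoever fits rates. Each load will be the average from 2 ms after binding until 2 ms before the last release, less the baseline afterward. I'll try reading that baseline 4 ms after release, once I've checked how fast this loop relaxes. A slow loop could also disguise release and rebinding as one event.

The spikes' cause and frequency are unsettled, and our rig may show none, in which case nothing needs joining. I'll plot joins over force, flag those near zero load as ambiguous, and note the fraction joined. I'll also compare rates with no joining and with other gap limits, since 2W is a rule of thumb.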